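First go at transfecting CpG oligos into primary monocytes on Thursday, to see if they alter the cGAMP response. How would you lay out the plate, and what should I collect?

I'd cross six pretreatments with three cGAMP levels, in triplicate, which fills 54 inner wells of a 96-well plate. Use medium, lipid alone, transfected CpG at 0.1 and 0.5 µM, and a GpC control with the same backbone at both doses. That control matters because phosphorothioate oligos can alter DNA sensing regardless of CpG motifs. Give each no cGAMP, or about 2 and 10 µg/ml of 2′3′-cGAMP.

Seed 100,000 to 150,000 monocytes per well, fill the edges with PBS, and rest them for two hours. Transfect, keeping lipid constant, then add cGAMP three hours later. Monocytes take it up from the medium, which avoids a second transfection competing with the first. Use one plate per donor, aiming eventually for at least three donors.

Collect supernatant at 18 to 20 hours for IFN-β, freezing spare aliquots for CXCL10 and TNF, and measure viability on the remaining cells. This is essential, as cytosolic DNA and STING activation can kill monocytes and mimic inhibition. If cells allow, lyse a duplicate plate at four hours for IFNB1 and IFIT1 qPCR.

Prioritise that plate if your oligo has G tails, like ODN2216. These may shut down monocyte translation, silencing IFN-β while CXCL10 looks normal. If IFN-β falls but its mRNA doesn't, check translation by puromycin labelling, and add a control with thymines replacing the terminal guanines, which the GpC version keeps.

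Check CD14 purity too. Human monocytes express little TLR9, so IFN-α from CpG alone may come from contaminating pDCs. Spare wells with fluorescent oligo will confirm uptake, and if the lipid proves toxic, halve it next time.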